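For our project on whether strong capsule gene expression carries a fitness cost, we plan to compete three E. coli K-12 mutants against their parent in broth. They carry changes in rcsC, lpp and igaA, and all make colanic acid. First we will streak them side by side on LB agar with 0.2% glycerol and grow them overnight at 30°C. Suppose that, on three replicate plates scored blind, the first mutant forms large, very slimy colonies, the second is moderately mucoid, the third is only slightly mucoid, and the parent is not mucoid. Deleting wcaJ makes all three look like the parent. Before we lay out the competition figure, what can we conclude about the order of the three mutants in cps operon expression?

Start with what the plates show. Three blind replicates gave the same order, so scoring bias and an odd plate are unlikely explanations. Deleting wcaJ removes the slime, which ties it to colanic acid. It is tempting to read off cps expression as rcsC first, lpp second and igaA third.

But think about what lies between transcription and a slimy colony. The cell must supply sugar precursors, assemble the polymer and export it, and the colony must grow and hold water. WcaJ starts that assembly, so deleting it would abolish slime whatever the transcription rate. That control identifies the material without calibrating the promoter.

Could the order really change along the way? Differences in medium or temperature cannot explain it, because the strains shared plates. Growth is harder to dismiss. IgaA is an essential brake on Rcs signalling, and a weakened allele could drive strong transcription while slowing growth enough to leave little visible slime. Loss of Lpp also disturbs the envelope through which the polymer leaves. These are possibilities, but they arise directly from the genes you chose.

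There is also the move from agar to broth. Rcs responds to envelope stress, and your mutations act at different points in that response. An altered RcsC may signal almost regardless of conditions, whereas the lpp mutant depends on a stress being sensed. Their order could therefore shift in liquid. Since expression will be the horizontal axis of your figure, a swap could reverse the apparent relationship with fitness, particularly if the sickest strain merely looks the least active.

So conclude that visible colanic acid production on this agar runs rcsC, then lpp, then igaA, and leave the expression order unassigned. Before laying out the figure, measure an early cps transcript such as wza by RT-qPCR in all four strains, using independent cultures in the competition broth at its temperature and a matched growth phase. Plot fitness against those values. The plate order may well survive, but I am confident that these plates alone cannot establish it.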